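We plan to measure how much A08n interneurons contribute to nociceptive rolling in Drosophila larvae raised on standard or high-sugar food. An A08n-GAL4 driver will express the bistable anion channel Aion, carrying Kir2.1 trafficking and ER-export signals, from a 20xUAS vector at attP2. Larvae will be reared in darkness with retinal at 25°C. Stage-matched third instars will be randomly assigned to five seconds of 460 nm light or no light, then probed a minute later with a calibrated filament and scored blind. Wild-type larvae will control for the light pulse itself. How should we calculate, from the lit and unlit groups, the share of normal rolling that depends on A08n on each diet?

The natural calculation is one minus the lit rolling probability divided by the unlit probability, separately for each diet. For that to be a share of normal rolling, light must silence A08n, light must do little else, and A08n must work normally in the unlit animals.

Aion stays open for many minutes, so the one-minute delay doesn't trouble me. Wild-type larvae cover lingering effects of blue light, while staging, randomisation and blind scoring handle developmental delay and observer bias. Incomplete silencing would make the estimate conservative.

The unlit baseline is less secure. A 20xUAS construct with export and trafficking signals is built to put a great deal of channel in the membrane, and retinal is present throughout development. Even slight dark conductance could then shunt a small neuron. A long-lived open state also accumulates activation from dim light during sorting or probing. I don't know that Aion leaks appreciably at this expression level, but dark rearing can't establish that it doesn't, and comparing lit with unlit wild types says nothing about it.

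Suppose normal larvae roll 80% of the time, unlit Aion larvae 60%, and lit ones 40%. I'd get a convincing light effect and report a third, when silencing had really removed half. If sugar changes expression or excitability, that hidden loss could differ between diets and pass for a change in A08n's contribution. Unlit wild types might reveal a large deficit, but genetic background also affects rolling, so they are an ambiguous reference.

Using only the lit and unlit groups thus risks understating the share, possibly unequally across diets. I'd add background-matched driver-only and effector-only larvae on each diet, with the same retinal and handling. If unlit Aion larvae match them within a reasonably tight interval, I'd use one minus lit over unlit, adjusted for any wild-type light effect. If they roll less, I'd use the genetic controls as the denominator and report the dark deficit separately from the acute effect of light.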